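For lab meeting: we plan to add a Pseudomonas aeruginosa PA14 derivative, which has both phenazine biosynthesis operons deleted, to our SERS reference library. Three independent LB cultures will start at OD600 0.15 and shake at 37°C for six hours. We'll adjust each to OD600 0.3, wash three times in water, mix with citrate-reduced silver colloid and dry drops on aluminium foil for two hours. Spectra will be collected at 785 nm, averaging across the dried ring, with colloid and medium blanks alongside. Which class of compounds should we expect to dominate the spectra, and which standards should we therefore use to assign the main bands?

The obvious candidate for P. aeruginosa would be pyocyanin, which gives very strong SERS at 785 nm. With both phenazine operons deleted, though, your strain cannot make it or the other phenazines, so the question is what else will reach the silver.

Enhancement falls off within a few nanometres of the metal and strongly favours molecules that adsorb to it. Cell-envelope material is abundant, but citrate-coated silver and the bacterial surface are both negatively charged, and lipopolysaccharide is a weak scatterer. Drying forces some contact, but envelope lipids, sugars and proteins should still compete poorly with small molecules that bind silver directly. Pyoverdine and the alkylquinolones are possible contributors, but LB is not strongly iron-limited, neither is resonant at 785 nm, and three washes will remove much of what has been secreted. Washing likewise removes most LB, and your blanks will help identify residual medium and citrate bands.

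The washes also do something to the cells. Moving growing bacteria into water starves them, prompting RNA and nucleotide breakdown and the release of purines. This continues after the last wash, while the cells sit with the colloid and the drop dries. Purines bind silver tightly through their ring nitrogens and give intense spectra at low concentrations. Typical features are the ring-breathing bands near 725–740 cm⁻¹ for adenine and hypoxanthine and near 660 cm⁻¹ for guanine, with further bands around 1320–1340 and 1450 cm⁻¹. Averaging across the ring evens out deposition but does not alter this selectivity.

You should therefore expect released purine metabolites to dominate, although their proportions are hard to predict for this strain. Use adenine, hypoxanthine, xanthine, guanine, uric acid and AMP as standards, measured with the same colloid, foil and drying procedure, since adsorption shifts their bands. The main risk is misassigning these bands to cell-wall components or intact DNA.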